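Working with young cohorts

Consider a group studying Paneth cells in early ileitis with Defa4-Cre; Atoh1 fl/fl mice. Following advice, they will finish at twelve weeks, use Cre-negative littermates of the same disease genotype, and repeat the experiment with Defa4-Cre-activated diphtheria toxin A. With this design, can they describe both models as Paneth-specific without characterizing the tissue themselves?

Validate both models at twelve weeks, in the colony being used. The Atoh1 cross loses Paneth cells and, with age, all other small intestinal secretory cells, while secretory specification in the colon is spared. Broad loss should be planned for from roughly five months, but that figure is not the age of onset, and younger animals are not guaranteed to be Paneth-specific. The second model is useful corroboration, but it shares the driver and needs the same examination.

Stain small intestine and colon from mutants and controls with Alcian blue/PAS and for lysozyme, and count enteroendocrine and tuft cells using markers such as chromogranin A and DCLK1. Goblet cell loss restricted to mutant small intestine means that the phenotype has already widened. Equal loss in controls directs attention to inflammation, age or the stain.

Where Paneth cells are missing and the other three lineages are normal, the group should make the Paneth-specific claim, whatever happens in older mice. Where those lineages are depleted, they should describe small intestinal secretory cell loss.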